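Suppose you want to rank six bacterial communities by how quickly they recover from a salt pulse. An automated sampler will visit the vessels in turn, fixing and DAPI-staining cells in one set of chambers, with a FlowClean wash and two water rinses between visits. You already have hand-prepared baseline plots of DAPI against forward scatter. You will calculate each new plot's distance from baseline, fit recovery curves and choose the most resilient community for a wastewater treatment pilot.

Dilute the FlowClean to 1% in ultrapure water before collecting any data for those curves. Your ranking assumes that a changed fingerprint means a changed community. Yet neat or 10% cleaner can alter fingerprints by itself, probably because protease and detergent linger into the next incubation. A recovered community might then never appear to reach baseline. And what would neat cleaner buy you? It removes scarcely more cells than water does.

First, add 10 mL of cleaner to 990 mL of ultrapure water. After every measurement, pump this through each port, chamber and tube that meets sample, including the syringe and the line to the cytometer. Then rinse the same route twice with ultrapure water.

Second, measure what remains. Alternate working-density culture with ultrapure water for about ten pairs, fixing and staining both. Do this species by species if you can, because some benefit much less from washing. Percent carryover equals one hundred times the blank's cell concentration, divided by that of the preceding sample. Expect around one to four percent. You should not count on a tenth of a percent.

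Third, compare the fingerprints with those from manual preparation and water-only washing. Settle on the weakest solution that gets carryover near its minimum while patterns stay within replicate variation.

Fourth, start three to four hours early, since initial counts can wander. Check stability with pre-fixed cells, because live cells drift in buffer. Even fixed clumps can break up with long stirring, raising counts and lowering forward scatter.

Finally, before fitting, flag any population at only a few percent of its concentration in the previous sample. Your apparent survivor may have come from another vessel.

The evidence here is slim, and weaker solutions and extra rinses remain open questions. Revalidate for sticky reactor material, other stains or other cleaners, and keep up the cytometer's usual maintenance.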